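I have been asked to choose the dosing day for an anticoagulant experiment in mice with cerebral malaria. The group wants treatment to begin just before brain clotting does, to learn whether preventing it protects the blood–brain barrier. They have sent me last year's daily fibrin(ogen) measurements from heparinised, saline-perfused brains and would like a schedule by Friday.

First I must date onset without perfusion. Early coagula are mobile and fleeting, and that preparation probably removed them, so our supposedly preventive dose could arrive days into clotting. I will image fluorescent fibrinogen by two-photon time series in living infected and uninfected mice, without heparin, moving earlier until I find no excess of coagula. Dosing should precede the first positive day. Since washout is unproven, I will then perfuse and stain those brains to see what sections miss. Friday's schedule can only be provisional.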